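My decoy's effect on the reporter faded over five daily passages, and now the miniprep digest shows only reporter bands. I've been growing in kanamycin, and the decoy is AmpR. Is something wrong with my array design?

Your array design is probably fine. You have most likely lost the decoy plasmid, because kanamycin selects only for the reporter. Cells that drop the decoy tend to grow faster and can take over within five passages, which explains both the fading effect and the missing bands.

To confirm, plate equal dilutions of passage five on kanamycin with and without ampicillin. Far fewer colonies on the double plate means plasmid loss. Then restart from an early stock or a fresh transformation:

- Grow in 50 µg/mL kanamycin plus 100 µg/mL carbenicillin, which is more stable than ampicillin.
- Dilute about 1:1000 and avoid long periods in stationary phase. Washing the inoculum helps, since carried-over beta-lactamase destroys carbenicillin too.
- Start each experiment from a verified glycerol stock, with an empty decoy vector alongside.

If the decoy still disappears, check the origins. ColE1, pMB1 and pUC belong to one incompatibility group, so if both plasmids use these, move one to p15A. If they are compatible but the decoy strain grows slowly, try a lower-copy backbone or chloramphenicol selection.

Suspect the array only if the decoy backbone persists while its insert shrinks or forms a ladder. That indicates repeat deletion, which you can reduce with a recA strain, growth at 30 °C and varied spacers between sites.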